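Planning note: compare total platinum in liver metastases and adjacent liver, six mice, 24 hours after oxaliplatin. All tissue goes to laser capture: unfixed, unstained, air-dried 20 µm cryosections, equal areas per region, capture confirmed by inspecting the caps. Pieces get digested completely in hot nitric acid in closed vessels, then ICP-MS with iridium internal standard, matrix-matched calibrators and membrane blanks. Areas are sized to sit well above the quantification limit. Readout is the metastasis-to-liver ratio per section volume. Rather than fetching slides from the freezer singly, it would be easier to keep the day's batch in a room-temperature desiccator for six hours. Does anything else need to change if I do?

The quantity measured is elemental platinum, so six hours at room temperature matters only if platinum leaves the section, enters it, or moves between the regions being compared. Oxaliplatin and its products may continue to react, and tissue proteins and RNA may degrade, but none of this changes the number of platinum atoms. The species present are not volatile under these conditions, and complete acid digestion erases differences in chemical form before ICP-MS.

Movement would be more serious, because diffusion between metastasis and liver would pull the ratio towards one. It requires a liquid phase, however, and these sections are air-dried and never meet a fixative, stain or wash. By 24 hours after dosing, much of the retained platinum is also bound to macromolecules. A desiccator preserves that dry state. Condensation on cold slides could briefly supply water, but every slide has to warm up once whether it is fetched singly or in a batch, so the change adds no new exposure.

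Further drying could alter tissue mass, which would matter for a result expressed per wet weight. Here the denominator is captured area multiplied by cutting thickness. The sections are already dry and attached to their membrane, so their area should hardly change, and any further thinning leaves the amount of tissue under that area the same. Very dry sections can occasionally transfer less well because of static, but inspection of the caps already reveals missing pieces.

Contamination is unlikely in a closed desiccator, since ambient platinum is scarce, and the membrane blanks cover background from the slides. With no plausible route of loss, the margin above the quantification limit is preserved. Finally, all the tissue goes to this assay, so there is no accompanying RNA, enzyme or staining measurement whose needs would make cold storage necessary.

Keeping the day's batch in the room-temperature desiccator is sound, and nothing else needs to change.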